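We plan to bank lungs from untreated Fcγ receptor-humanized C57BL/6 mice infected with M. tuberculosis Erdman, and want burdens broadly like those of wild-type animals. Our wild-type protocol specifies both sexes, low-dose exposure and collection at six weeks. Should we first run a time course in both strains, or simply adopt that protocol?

Borrowing a protocol for a modified line does invite a pause, since such lines can have unadvertised traits. One fly stock used to drive genes in glia stalls the dismantling of nerve-muscle junctions all by itself. Your mice have their own unexplained trait: lung counts can lag behind wild-type counts at two weeks, so antibody protection is better read at three.

For that lag to spoil your collection, however, you would have to sample while it lasts. Burdens are broadly comparable by four weeks and indistinguishable by six, which is your date. A time course would spend animals on an interval you won't use. Adopt the existing protocol and collect at six weeks.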